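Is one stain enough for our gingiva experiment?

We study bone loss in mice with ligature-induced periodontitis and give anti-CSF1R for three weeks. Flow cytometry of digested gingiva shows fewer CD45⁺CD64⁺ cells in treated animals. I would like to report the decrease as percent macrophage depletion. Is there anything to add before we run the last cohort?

Find out which cells you lost before naming them. The mouse tongue shows why. During acute candidiasis, about four days of blockade removes Langerin⁺ dendritic cells while macrophage-like Langerin⁻ CD11c⁺MHCII⁺ cells stay near control numbers. Those dendritic cells are CD64-high, so a shrinking CD64 gate need not mean macrophage loss. That evidence is narrow, and it cannot predict gingiva after three weeks any better than gut or liver can.

Check that your digest releases intraepithelial cells. The tongue recipe is a starting point: trypsin (1 mg/ml), collagenase IV (2.4 mg/ml) and DNase I for 45 minutes at 37°C, without a gradient.

Divide live CD45⁺CD11c⁺MHCII⁺ cells by Langerin and CD11b, check dendritic identity with Zbtb46, and separate recruited monocytes with Ly6C and CCR2. Count candidate macrophages outside that gate too.

Using bead-based counts, report each subset's depletion as 100 × (1 − treated/control), with ligated isotype recipients as controls. Add unligated mice with and without antibody to assess residents, and confirm any Langerin⁺ loss in epithelial sheets.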